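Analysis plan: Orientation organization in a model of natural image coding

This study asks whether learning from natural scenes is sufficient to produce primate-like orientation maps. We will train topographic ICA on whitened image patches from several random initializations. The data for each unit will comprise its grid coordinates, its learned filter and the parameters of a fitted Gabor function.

The primary outcome will be orientation clustering in visual space. Grid maps will be illustrative only, because topographic ICA lacks the smooth global retinotopy that would make its grid comparable to cortex.

After excluding fits whose mean absolute error exceeds 12.5% of the filter's range, we will plot units at their fitted centers, colored cyclically by orientation without smoothing. We will form four, five and six equal orientation classes. Each class's M centers will be counted in B ≈ M equal spatial bins, giving fractions p and the divergence D = Σ p log(pB), with empty bins contributing zero. The reference will be 10,000 uniformly random sets of M points in the same region.

Typical or unusually low values will count against primate-like organization, whatever the grid shows. High values must also exceed those obtained by permuting orientations among fixed centers. Sensitivity will be checked on synthetic domains with matching unit count and field size and realistic scatter. Spacing and pinwheels will be analyzed only if visual-space domains are confirmed.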